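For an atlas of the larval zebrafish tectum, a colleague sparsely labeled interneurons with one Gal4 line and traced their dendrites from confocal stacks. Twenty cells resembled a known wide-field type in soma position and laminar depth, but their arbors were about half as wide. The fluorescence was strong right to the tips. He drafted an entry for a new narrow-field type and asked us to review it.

Hold the entry until these cells have been seen without this driver. All twenty share it, so any effect it has on growth could recur in every fish. Strong fluorescence shows the existing branches well, even in a stunted cell.

He should express each arbor's width as a fraction of its lamina's width and check the edges against a counterstain. Next, he should compare known types in his line with the same types in other lines. If several are small only in his, the line is implicated.

The deciding step is to label the target through an unrelated driver with the same reporter and protocol, or find it in electron microscopy from another genotype. He should match cells by soma, depth and projections, ignoring width. Narrow arbors there would support his measurement, while consistently wide ones should replace it. Meanwhile, the entry should read "putative, twenty cells, one line, width possibly underestimated."

Evidence for such truncation is limited and comes from flies, so only these comparisons can tell whether his fish are affected.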